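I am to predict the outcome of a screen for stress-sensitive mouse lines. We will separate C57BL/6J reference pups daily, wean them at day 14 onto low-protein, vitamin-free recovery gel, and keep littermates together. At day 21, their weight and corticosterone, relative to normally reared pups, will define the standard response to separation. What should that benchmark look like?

I notice that the challenge comes with a stripped-down diet. Inadequate nourishment can make an organism seem inherently fragile. A Corynebacterium mutant lacking lactate production looks defective in oxygen-limited fermentors until given urea, possibly because it needs nitrogen or carbon dioxide.

Gel could be my urea-free medium. I expect light pups with high corticosterone, perhaps partly from malnutrition, so our screen might pick out lines that merely tolerate poor food badly.

On moistened chow, both measures stay near control values, so I can't just scale the gel benchmark down. I'll pilot several litters on complete chow, include unseparated pups weaned early onto it, and consider stress reactivity as our outcome, since resting corticosterone may not rise.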